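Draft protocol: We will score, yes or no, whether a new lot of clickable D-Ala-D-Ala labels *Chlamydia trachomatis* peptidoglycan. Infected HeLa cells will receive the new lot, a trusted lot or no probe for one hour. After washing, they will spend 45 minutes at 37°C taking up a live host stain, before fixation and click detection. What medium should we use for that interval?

Comments: Nonspecific dye binding is the obvious concern, and the no-probe wells already cover it.

The warm interval amounts to a chase, with material free to enter and leave. Such exchange misleads when the remaining amount is converted into a rate. In *Chlamydia*, retained probe keeps entering the wall even against unlabelled competitor, disguising rapid turnover, and exposing that takes a reversible synthesis block and release.

Relabelling may well occur here, but you ask only whether the lot labels at all. Probe incorporated after washing came from the same lot as probe incorporated before, so it cannot turn a true no into a yes. Ordinary medium is right.

1. Wash, and stain in normal growth medium.
2. Fix and click all wells together.
3. Score wall labelling against the no-probe wells, provided that the trusted lot is positive.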